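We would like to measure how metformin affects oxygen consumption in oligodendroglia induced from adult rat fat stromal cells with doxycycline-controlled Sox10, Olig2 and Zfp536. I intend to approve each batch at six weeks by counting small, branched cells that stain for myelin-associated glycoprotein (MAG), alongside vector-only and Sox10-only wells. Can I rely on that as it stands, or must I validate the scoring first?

Yes, you can use it to approve batches without a separate pilot. Your cells and factors are the ones for which this score is known to work. The three factors give many small, branched, MAG-positive cells, whereas Sox10 alone gives flat, dividing cells with little MAG. Both cultures stain for O4, which is why that stain would let an incompletely converted batch through. Six weeks is also comfortably past the minimum wait of three to four.

The count does not prove that the cells function as oligodendrocytes. MAG most likely signals conversion, but it might also be driven by high transgene activity. If you want to claim that they wrap axons, test that directly.

Do not wash out doxycycline ahead of respirometry, as the cells lose their phenotype when it is withdrawn. It can itself affect mitochondria, so give metformin, vehicle and control wells the same 1 μg/ml.

Count equal areas in sister wells from each batch, and send forward those batches in which branched MAG-positive cells are plentiful and far outnumber those in either control.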